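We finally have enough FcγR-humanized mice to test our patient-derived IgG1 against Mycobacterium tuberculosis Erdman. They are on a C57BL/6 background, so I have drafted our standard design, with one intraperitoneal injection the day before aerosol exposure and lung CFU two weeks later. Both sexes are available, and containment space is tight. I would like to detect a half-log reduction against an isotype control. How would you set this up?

The most important change is to harvest at about day 21. The shared background does not guarantee the same course of infection. Untreated humanized mice can have lower lung burdens than wild-type mice at two weeks and become broadly comparable by four. Your draft could therefore miss a useful antibody because the controls have too few bacteria.

1. If space permits, establish the timing locally. Put untreated mice of both strains through one aerosol run, and take seven or eight of each at two, three and four weeks. Use the first time when humanized burdens are near wild-type levels and well above the detection limit. Otherwise, go straight to day 21.

2. Add a second injection to cover the longer experiment. Give 50 μg intraperitoneally on day −1 and day 10, and treat the isotype group identically. Anti-human IgG tends to rise only after four to five weeks, so it is a poor reason to stop early.

3. Calculate mice per group as 16 × (SD/difference)² for about 80% power, using log10 CFU and the humanized strain's own SD. If that SD were 0.4, your half-log target would need about 11 per group. Balance the sexes between treatments.

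4. Save serum at baseline and harvest, and compare anti-human titers. This matters most if the schedule slips beyond four weeks.

5. Make lung CFU the primary outcome. Spleens can still be negative at three weeks, so handle undetectable counts as left-censored, for example with a Tobit model.

6. Before calling the antibody ineffective, verify that a half-log fall from the control burden would have been measurable.

The evidence for this schedule comes from one laboratory using Erdman, and colony effects have not been excluded. Day 21 is a reasonable default rather than a proven optimum, which is why the first step is worth the cages.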